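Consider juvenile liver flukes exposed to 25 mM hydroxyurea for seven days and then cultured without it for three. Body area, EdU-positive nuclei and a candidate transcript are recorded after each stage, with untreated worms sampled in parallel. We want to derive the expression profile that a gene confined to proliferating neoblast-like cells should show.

Most people would predict a fall and a rebound, since growth resumes. However, transcript abundance equals the number of expressing cells multiplied by copies per cell, and a larger body guarantees an increase in neither. After this regimen, EdU-positive nuclei remain scarce, so the predicted profile is low at both times.

Divide each readout by its age-matched control, and retain candidates that stay low alongside EdU and known neoblast markers. Because the evidence is limited, check with a final 24-hour EdU pulse. Require rebound only where labelling demonstrably returns.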